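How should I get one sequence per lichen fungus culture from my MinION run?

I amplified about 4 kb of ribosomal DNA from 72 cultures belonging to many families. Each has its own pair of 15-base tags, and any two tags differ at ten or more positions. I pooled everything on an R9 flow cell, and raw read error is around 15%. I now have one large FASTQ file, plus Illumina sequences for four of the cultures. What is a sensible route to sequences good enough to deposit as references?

Best answer: The setting to watch is how many edits you allow when sorting reads by tag. Start at two.

Your spacing makes four look safe, since tags d edits apart should tolerate k errors when 2k + 1 ≤ d. But this holds only if the tag is correctly located and has no more than k errors. Your reads can have more, the search can land on flanking sequence, and indels can put tags closer than their mismatch counts imply. Allowing four can mix cultures and push consensus error from roughly 0.2% to roughly 2%, even after polishing.

1. Demultiplex with both tags required and at most two edits in each. Give the primers their own tolerance.
2. Filter on quality and length, and count what remains. Each culture needs at least 30 reads, and you should aim for 100 or more.
3. Retry cultures below 30 at three edits. If they still fall short, sequence them again instead of allowing four.
4. Cluster each culture's reads or search them against a local reference library. Other members of your pool suggest tag crossover. Contaminants amplified from the culture itself will remain however strictly you match.
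5. Build and polish each consensus.
6. Compare with your Illumina sequences, both counting and ignoring indels. Expect about 0.1–0.2% error, often near indels.
7. From well-covered cultures with references, draw repeated random subsamples at several depths and rebuild. If error is still dropping at your working depth, sequence more.

The evidence for these cutoffs comes from few taxa and one R9 pipeline, so test them. Demultiplex at several tolerances and stay below the point where the share of reads in wrong taxa or unused tag pairs jumps. If a well-covered consensus changes as you loosen matching, distrust the looser one. If strict sorting discards too much, consider more widely separated tags of 20–30 bases next time.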